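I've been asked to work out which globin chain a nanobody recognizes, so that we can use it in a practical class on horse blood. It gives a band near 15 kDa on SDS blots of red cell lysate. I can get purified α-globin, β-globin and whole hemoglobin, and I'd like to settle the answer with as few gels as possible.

I must run whole hemoglobin beside the separate chains, with matched chain amounts and a lysate lane. A monomer-sized band can hide a need for two subunits, as with chromatibody, which binds H2A–H2B but neither histone alone. Globin binders may or may not behave similarly.

A chain that reacts alone answers my question. If only hemoglobin reacts, I'll overlay each blotted chain with its soluble partner before probing, and compare chains with hemoglobin by ELISA at 10 µg/ml coating. I'll name the complex only if both tests require both chains.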